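A dark patch in a culture infected with a fluorescent reporter virus is easily read as uninfected. It may hold the most advanced infection, since fused, dying cells lose their glow. Their clustered nuclei still give them away.

A zebrafish liver overproducing the protein UHRF1 can also seem absent. It stops staining for biotin, probably because its cells lose specialised functions, yet a fluorescent transgene still outlines it. In both cases one signal fails while another remains usable.

Worked case.

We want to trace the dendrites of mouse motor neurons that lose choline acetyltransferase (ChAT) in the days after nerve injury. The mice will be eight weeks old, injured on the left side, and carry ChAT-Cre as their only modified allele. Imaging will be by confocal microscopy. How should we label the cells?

The wanted cells are those whose identifying signal fades, so judging by that signal makes them seem beyond reach. ChAT is the failing stain, and trusting it could mean abandoning a workable experiment. Cre might be the surviving signal, although, unlike nuclei, it depends on the suppressed gene and may fade too.

In neonatal cortex, Cre can remain after the marker's transcript and protein become undetectable, allowing prompt viral labelling without a reporter allele. To learn whether motor neurons behave likewise, stain injured and control tissue for Cre and ChAT on candidate injection days. Choose a day with stable Cre counts and extra Cre-positive, ChAT-negative cells, and give a fast Cre-dependent vector, such as herpes simplex. If Cre has gone, inject earlier.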